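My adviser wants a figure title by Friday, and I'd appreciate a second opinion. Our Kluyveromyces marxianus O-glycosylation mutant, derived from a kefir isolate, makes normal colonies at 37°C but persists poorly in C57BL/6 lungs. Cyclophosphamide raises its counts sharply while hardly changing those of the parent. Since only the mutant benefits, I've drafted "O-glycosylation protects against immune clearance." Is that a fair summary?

Hold that title for now. Mice approach 38°C nightly, and cyclophosphamide can cool them by about 1°C, which could selectively rescue a heat-sensitive mutant.

This week, compare parent, mutant and complement on agar and in broth at probe-verified 36, 37, 38 and 39°C. If mutant growth rate divided by parent growth rate falls with warming, measure core temperatures day and night, then repeat the rescue with treated mice warmed to match controls. Losing the rescue would favor cooling. That mechanism is still thinly supported, so check before claiming either cause.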